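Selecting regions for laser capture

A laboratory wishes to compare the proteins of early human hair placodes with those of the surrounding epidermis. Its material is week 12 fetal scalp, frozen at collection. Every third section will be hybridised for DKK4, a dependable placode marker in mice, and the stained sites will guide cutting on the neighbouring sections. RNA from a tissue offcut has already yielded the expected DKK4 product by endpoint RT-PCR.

The guide sections should be hybridised for EDAR, FGF20 or SHH. In human fetal skin that has not been cultured, DKK4 staining is expected to remain at background throughout, including in placodes that express other WNT targets. Relying on it would leave nothing to cut, or send true placodes into the comparison sample. The PCR product offers no protection, since amplification reveals transcripts far too rare to outline a structure.

This species difference rests on limited evidence and can be checked before sections are committed. Maintain fresh human fetal explants on filters for about 20 hours at 37°C, using DMEM with 5% fetal bovine serum and either vehicle or WNT3A (250 ng/mL) plus RSPO2 (500 ng/mL). Hybridise them beside the native scalp. Vehicle cultures should show faint DKK4 signal and treated cultures considerably more.

When treated explants stain and EDAR-positive native placodes do not, record DKK4 as below detection and dissect according to EDAR. When treated explants also fail, investigate the probe and the treatment. Collect the protein samples from uncultured tissue only, because incubation alters expression.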